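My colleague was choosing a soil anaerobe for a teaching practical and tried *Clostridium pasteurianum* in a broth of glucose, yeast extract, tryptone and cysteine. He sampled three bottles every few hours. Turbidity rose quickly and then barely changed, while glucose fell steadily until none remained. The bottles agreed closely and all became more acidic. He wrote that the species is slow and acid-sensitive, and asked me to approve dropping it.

Accepting matching replicates and complete sugar use is customary, but metal-starved cells can deliver both. Steady glucose consumption with little growth suggests a shortage, and this broth has no added iron. Such a shortage can roughly double batch time, although that needs checking in this species.

Before dropping it, split one preculture between the original broth and broth with 5.6 mg/L iron(II) sulfate heptahydrate (20 µM). Follow glucose and OD. If supplemented cultures accelerate until the glucose is gone, judge the species by those. Otherwise, try more iron and other nutrients individually, then test acidity and product inhibition.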